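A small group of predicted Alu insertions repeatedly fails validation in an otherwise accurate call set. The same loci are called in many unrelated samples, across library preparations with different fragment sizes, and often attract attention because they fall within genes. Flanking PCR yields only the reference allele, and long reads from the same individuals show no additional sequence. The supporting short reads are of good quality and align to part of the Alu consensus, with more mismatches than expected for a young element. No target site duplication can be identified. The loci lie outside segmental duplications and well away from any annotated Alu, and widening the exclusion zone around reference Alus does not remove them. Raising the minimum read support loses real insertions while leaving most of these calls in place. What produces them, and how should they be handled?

The likeliest source is 7SL RNA genes and pseudogenes already in the reference. Alu derives from 7SL, so their reads match part of the consensus imperfectly, but RepeatMasker labels them srpRNA and an Alu-only mask misses them. Real coding insertions are so rare that a few such errors stand out. Ancient, unannotated Alu fragments are the next possibility.

- Intersect the calls with the full RepeatMasker track and RN7SL gene annotations. If they coincide, mask the 7SLRNA features plus 200 bp on each side, whatever the evidence type. That width is a starting point, so check that the excess of calls ends within it.
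- For unexplained loci, search 1 kb either side against Dfam, and mask any old Alu or 7SL fragments found.
- Realign supporting reads to the local reference, 7SL and AluY, rejecting calls whose reads fit either of the first two better.

Blacklist any remaining proven failures and restore your original support threshold. Split reads can match 7SL too, so confirm a masked call by PCR or long reads before rescuing it, even with two junctions, a poly(A) tail and a target site duplication.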